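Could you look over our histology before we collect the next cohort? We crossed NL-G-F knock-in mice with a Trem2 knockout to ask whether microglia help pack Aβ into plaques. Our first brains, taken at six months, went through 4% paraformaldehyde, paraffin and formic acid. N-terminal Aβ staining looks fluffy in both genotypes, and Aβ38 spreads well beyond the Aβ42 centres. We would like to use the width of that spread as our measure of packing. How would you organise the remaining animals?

Change the fixative before you measure that spread. In NL-G-F brain, paraformaldehyde (PFA) followed by formic acid can itself produce fluffy plaques with hazy Aβ38 around an Aβ42 centre, even though human plaques withstand similar handling. Your measure could therefore reflect preservation as much as packing. Davidson's or Bouin's fluid gives solid plaques in this line, and Davidson's spares you handling picric acid.

1. Make Davidson's from two parts 37% formaldehyde, three parts 95% ethanol, one part glacial acetic acid and three parts water.
2. Perfuse with saline and put the brain straight into fixative for one day. Twenty tissue volumes at room temperature is a reasonable start. Reserve separate tissue for nucleic acid work, which the acid compromises.
3. For a few animals of each genotype, put one hemisphere into PFA instead.
4. Allow one hour each in 70%, 80% and 90% ethanol, three absolute ethanol baths and three xylene baths. Embed in paraffin and section at about 6 µm.
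5. Dewax, then retrieve with 98% formic acid for four minutes. Do not substitute citrate autoclaving, which reveals little Aβ42 and still leaves PFA-fixed Aβ38 hazy.
6. Keep your N-terminal stain and your Aβ38/Aβ42 double label, because Aβ42 by itself looks much the same in either fixative.
7. Image both halves of each split brain with the same settings, comparing borders and Aβ38 signal. Confirm dense cores with thioflavin S on neighbouring sections that receive no formic acid.

Then compare genotypes in the Davidson's tissue. Do not assign a feature to Trem2 loss if it comes and goes with the fixative, and describe the first cohort's diffuseness as possibly artefactual.

The fixation effect has only been described qualitatively, and its mechanism is unsettled. Your cross may behave differently, so examine the split brains before committing the whole cohort.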